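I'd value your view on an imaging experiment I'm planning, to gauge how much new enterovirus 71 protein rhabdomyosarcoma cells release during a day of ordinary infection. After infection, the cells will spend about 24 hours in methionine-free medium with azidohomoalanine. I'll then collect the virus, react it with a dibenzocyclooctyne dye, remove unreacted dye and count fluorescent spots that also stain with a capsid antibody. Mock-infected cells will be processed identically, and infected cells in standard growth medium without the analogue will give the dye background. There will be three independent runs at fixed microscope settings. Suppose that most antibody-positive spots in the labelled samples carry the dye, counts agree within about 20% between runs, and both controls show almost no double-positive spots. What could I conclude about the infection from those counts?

To become a counted spot, azidohomoalanine must be loaded onto tRNA, enter viral polyprotein, and pass through cleavage, assembly and release. The largest loss probably comes first. The analogue is activated hundreds of times less efficiently than methionine and cannot replace it as the source of S-adenosylmethionine. A short pulse is usually tolerated, but 24 hours without methionine depresses translation and stresses cells across several replication cycles. A severalfold change in yield is plausible, well beyond the 20% agreement between runs.

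Further along, substituted protein may misfold or assemble poorly and remain in cells, while dying cells may shed unassembled antigen. Neither control reveals these distortions through double-positive counts, since mock cells lack capsid and standard-medium virus lacks the azide. A consistent bias would also reproduce well.

The counts would thus show that newly made capsid material was labelled and released under methionine starvation. They would not measure release during ordinary infection, and would probably underestimate it. Total antibody-positive spots and infectious titres should be compared with the existing standard-medium samples, adding a methionine-free condition without analogue to separate starvation from substitution. Short pulses or partial methionine supplementation could then be adopted if they preserve normal yield.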